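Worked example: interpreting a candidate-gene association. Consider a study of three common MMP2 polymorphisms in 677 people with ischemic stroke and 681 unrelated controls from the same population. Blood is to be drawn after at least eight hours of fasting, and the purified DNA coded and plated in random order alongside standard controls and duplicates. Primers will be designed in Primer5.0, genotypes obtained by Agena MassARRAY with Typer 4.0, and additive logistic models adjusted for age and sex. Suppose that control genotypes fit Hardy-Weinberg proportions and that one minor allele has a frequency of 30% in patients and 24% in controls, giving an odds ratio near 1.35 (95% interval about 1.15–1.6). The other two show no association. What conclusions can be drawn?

A leukocyte experiences fasting, the stress of a stroke and a wait in the collection tube. Its gene expression changes, but its inherited sequence does not, so the DNA reaches the assay still carrying the information of interest.

During amplification and primer extension, a poor template could lose an allele or give an ambiguous mass peak. Creating a six-point frequency difference, however, would require roughly 80 alleles miscalled in one direction in one group. Coding and random plating spread such errors across both groups, which usually weakens an association, while duplicates and Hardy-Weinberg fit provide further checks. Genotyping error is therefore an unlikely explanation. Ancestry differences could also shift frequencies, but would have to be substantial, which is unlikely within one population.

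The association stands. The interval implies a p value of roughly 0.0005, which survives correction for three tests, and each copy of the minor allele is associated with about 35% higher odds of ischemic stroke in this population. The variant may simply mark a linked causal one, and independent replication may yield a smaller effect. The other two polymorphisms show no detectable association, although small effects remain possible.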